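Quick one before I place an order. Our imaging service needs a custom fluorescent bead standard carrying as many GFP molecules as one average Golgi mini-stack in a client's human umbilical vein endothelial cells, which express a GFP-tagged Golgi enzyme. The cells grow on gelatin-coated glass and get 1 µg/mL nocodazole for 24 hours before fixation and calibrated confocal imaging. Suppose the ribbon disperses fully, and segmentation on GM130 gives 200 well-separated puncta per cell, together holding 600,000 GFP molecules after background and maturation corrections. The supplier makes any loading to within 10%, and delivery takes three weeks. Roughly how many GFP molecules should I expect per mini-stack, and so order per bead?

Dividing 600,000 by 200 gives us 3,000 GFP molecules per punctum, so we need to check both numbers, and whether a punctum is the thing the bead should match. Background and maturation are already corrected. Enzyme that has recycled into the endoplasmic reticulum shouldn't inflate the total, because we count only signal within the puncta. GM130 marks the cis face, but at confocal resolution its mask should capture most of the enzyme in the same stack. A long nocodazole treatment could alter expression, but these treated cells are the ones being imaged.

The count is less secure. A mini-stack is a single pile of cisternae, whereas a punctum is whatever the microscope cannot split. Two stacks, each roughly half a micron across and still joined side by side, can easily segment as one object. Good separation between puncta tells us nothing about what lies inside each, and full dispersal of the ribbon doesn't require every link between neighbours to break. Nocodazole removes the microtubules that gather stacks together, without directly removing their lateral tethers. GM130 and GFP would merge the same pairs, so agreement between channels wouldn't reveal this, and nor would a perfect intensity calibration.

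This error runs in one direction, making 3,000 effectively a ceiling. If every punctum were a pair, we would have 1,500 per stack. For dispersed endothelial Golgi, a mixture of singles and pairs seems more plausible than either extreme, though labs have had conflicting results on whether such pairs persist. Taking roughly equal numbers gives 1.5 stacks per punctum, or 300 stacks per cell, and 2,000 molecules each. That proportion is an estimate which these images haven't established, but its effect is well beyond the supplier's 10% tolerance.

We should expect roughly 2,000 GFP molecules per mini-stack and order that loading. Tell the client it assumes about 1.5 stacks per punctum, because unresolved pairs risk inflating the measured 3,000. We can be fairly confident that the true average is below 3,000, but only moderately sure of 2,000 itself.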